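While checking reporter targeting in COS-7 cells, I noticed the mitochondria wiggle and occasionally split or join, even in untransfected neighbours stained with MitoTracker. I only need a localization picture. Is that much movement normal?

Yes, that is normal. Mitochondria in healthy COS-7 cells constantly wiggle, travel along microtubules, split and fuse, and it is especially easy to see in such flat cells. Your untransfected neighbours show that the reporter isn't causing it.

For the picture, choose a moderately expressing cell and focus on its thin edge, where individual tubules separate well. Take a single plane at about 50 to 200 ms exposure with modest illumination.

Capture the reporter and MitoTracker channels simultaneously or back to back, or use line-sequential scanning on a confocal, because movement between channels creates offsets that resemble poor targeting. If motion still interferes, fix for 10 to 15 minutes in prewarmed 4% formaldehyde, using MitoTracker Red CMXRos or Deep Red, since Green is poorly retained.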